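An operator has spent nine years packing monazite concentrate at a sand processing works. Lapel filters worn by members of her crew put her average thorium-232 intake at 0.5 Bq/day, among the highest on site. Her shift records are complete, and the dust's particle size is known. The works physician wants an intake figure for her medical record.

**Is 0.5 Bq/day sufficient evidence?**
No. Sampler losses, crew averaging and assumed breathing rates need verifying, and air estimates can be severalfold low.

**How should it be checked?**
Measure thorium in repeated 24-hour urines, confirming detectability, and subtract unexposed controls' background. Divide by ICRP-predicted excretion for nine years at 1 Bq/day, using Type S absorption and her dust's size. This gives Bq/day.

**What if that comes out consistently higher?**
Test model assumptions, seek a lung count, investigate the sampling and reassess her intake. Her ratio cannot correct other workers' records.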